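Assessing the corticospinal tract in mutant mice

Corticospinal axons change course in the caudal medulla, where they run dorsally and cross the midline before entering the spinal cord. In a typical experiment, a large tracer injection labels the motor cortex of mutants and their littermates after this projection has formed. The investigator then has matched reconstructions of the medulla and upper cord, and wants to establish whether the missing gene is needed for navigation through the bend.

Most investigators first check the bend's angle and look for label in the cord. Both can appear normal when many axons stop at the bend and the remainder pass correctly. To assess passage, measure the bundle's greatest width within a preset, unbranched stretch beyond the bend, and divide by its width at the bend. Score all well-traced animals blind. A ratio below that of littermates suggests partial stalling, especially if endings accumulate at the bend. This measure comes from the frog optic tract, so first verify that it is reproducible in control mice.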